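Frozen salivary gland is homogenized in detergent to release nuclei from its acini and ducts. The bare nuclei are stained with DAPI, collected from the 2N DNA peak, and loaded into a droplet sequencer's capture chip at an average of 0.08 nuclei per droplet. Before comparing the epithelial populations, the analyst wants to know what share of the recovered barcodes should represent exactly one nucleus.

Most people would use loading statistics, and here they would be right. Multiplets come from chance encounters plus particles already joined. With whole epithelial cells, surviving junctions can lift the estimated total toward 30%. Here lysis dismantles the cells, and joined diploid nuclei register as 4N, outside the collected peak, leaving only chance.

Independent arrivals follow a Poisson distribution with mean λ. A droplet holds one nucleus with probability λ exp(−λ) and is occupied with probability 1 − exp(−λ). At λ = 0.08, their ratio is about 96%. Proceed with a 4% expected multiplet rate.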